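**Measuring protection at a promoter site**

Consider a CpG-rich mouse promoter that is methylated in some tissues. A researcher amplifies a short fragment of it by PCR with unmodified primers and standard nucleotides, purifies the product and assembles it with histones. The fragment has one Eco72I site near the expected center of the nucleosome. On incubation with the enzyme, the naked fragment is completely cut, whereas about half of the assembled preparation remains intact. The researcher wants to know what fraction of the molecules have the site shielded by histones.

Partial cleavage by Eco72I needs special care when the substrate may be methylated. A site methylated on one strand is only partly protected, so a uniformly hemimethylated sample can resemble a mixture of open and blocked molecules. This fragment, however, was made by PCR from unmodified components. Amplification does not copy the template's methyl groups, and histone assembly adds none. The ordinary accessibility calculation therefore applies, without methylated standards.

1. Place equal amounts of naked and assembled DNA in the same buffer, choosing one that supports the enzyme and keeps nucleosomes stable. Reserve an undigested portion of each to check for degradation.

2. Add the same amount of Eco72I to both and withdraw aliquots at several times. The naked DNA should be completely cut, which shows that the enzyme is sufficient.

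3. Stop each aliquot with EDTA and remove the proteins with SDS and proteinase K. Bound histones would otherwise shift the bands and could hold cut fragments together.

4. Resolve the DNA on a native gel and quantify the bands within the linear range of the stain. Divide the intact signal by the sum of the intact and product signals to obtain the surviving fraction.

5. Plot survival against time. Exposed sites are cut quickly, while sites within nucleosomes are cut far more slowly. Read the protected fraction once the naked control is fully digested and the assembled sample has leveled off.

If survival levels off near one half, about half of the molecules have a shielded site under these conditions. The remainder are either free DNA or carry a nucleosome in a position that leaves the site exposed. The researcher can report that value directly, since the promoter's methylation in the animal has no bearing on this digest.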